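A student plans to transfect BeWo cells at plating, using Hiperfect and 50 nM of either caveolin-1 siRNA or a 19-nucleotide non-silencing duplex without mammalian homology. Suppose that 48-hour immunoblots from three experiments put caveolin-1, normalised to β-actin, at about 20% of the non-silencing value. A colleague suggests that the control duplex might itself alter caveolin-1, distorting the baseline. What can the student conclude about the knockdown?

An siRNA guides the RNA-induced silencing complex to a complementary mRNA, which is cleaved, and the protein then declines as existing molecules turn over. A non-silencing duplex exposes cells to the same lipid reagent and the same amount of RNA without targeting that message. Comparing the two separates sequence-directed silencing from the general effects of transfection.

Could the control shift the baseline enough to mislead? To explain this result without any knockdown, it would have to raise caveolin-1 about fivefold relative to β-actin, consistently across three experiments. A 19-nucleotide duplex is shorter than the roughly 30 base pairs needed for efficient PKR activation, and any general response to transfected RNA would be largely shared by both groups at 50 nM. Partial matches through the seed region can affect unintended transcripts, but those effects are usually modest and repressive. If the control lowered caveolin-1, the true knockdown would be greater than measured. Even a hypothetical 25% increase would only move the remaining protein from 20% to 25% of the undisturbed level.

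The colleague's suggestion therefore does not change the interpretation. The student can conclude that the siRNA works in BeWo cells under these conditions, reducing caveolin-1 protein by about 80% at 48 hours relative to the non-silencing control.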